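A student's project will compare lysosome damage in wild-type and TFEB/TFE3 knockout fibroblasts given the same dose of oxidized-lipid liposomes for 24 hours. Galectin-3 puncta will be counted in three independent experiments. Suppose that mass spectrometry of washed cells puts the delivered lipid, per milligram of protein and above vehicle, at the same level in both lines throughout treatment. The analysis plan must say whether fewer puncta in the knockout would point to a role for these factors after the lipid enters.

The two lines carry equal amounts of the delivered lipid throughout exposure, and that settles the design. A shared dose misleads when a knockout accumulates less cargo, so that a lighter burden passes for resistance. TFEB/TFE3 knockouts show an accumulation deficit in some laboratories' hands, though not consistently elsewhere, which is why each pair needs checking. Here the mass spectrometry supplies that check on the cargo itself.

The analysis will proceed in the ordinary way.

1. Count puncta per cell with genotype concealed and one threshold for all images.
2. Average the counts for each condition within each independent experiment.
3. Subtract each line's vehicle mean from its treated mean.
4. Calculate the knockout minus wild-type difference in that increase, and report its mean and confidence interval, using experiments as replicates.

Raising the knockout's dose would only pull the loads apart. The student will keep the single shared dose and interpret a smaller rise in knockout puncta as an effect of losing the factors downstream of uptake.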